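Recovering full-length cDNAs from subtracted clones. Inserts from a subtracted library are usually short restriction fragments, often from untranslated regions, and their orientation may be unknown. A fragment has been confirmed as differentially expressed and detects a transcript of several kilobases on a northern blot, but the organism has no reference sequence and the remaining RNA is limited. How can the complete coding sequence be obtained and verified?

Use 5′ and 3′ RACE from the known fragment, then amplify and sequence the whole coding region in one piece.

1. Sequence the insert and search it with BLASTX. A protein match or poly(A) tail suggests orientation, but untranslated fragments often give neither.
2. Make one batch of oligo(dT)-anchored, template-switched cDNA from 100 ng to 1 µg of intact RNA from the highest-expressing sample. This can serve both RACE directions. Aliquot it and reserve some RNA.
3. Design outer and nested primers in both directions, 23 to 28 bases long, with melting temperatures near 70 °C and positioned so the two RACE products overlap. If orientation is unknown, try each with each end's anchor primer, which costs no extra RNA.
4. Run touchdown PCR with a long-range proofreading enzyme, allowing about a minute per kilobase of transcript and including single-primer controls. If products are faint or smeared, dilute them 50-fold and run 15 to 20 nested cycles.
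5. Sequence five to ten clones per end, including the longest. Genuine products must contain known sequence beyond the primer.
6. Compare the assembled length with the northern, allowing for the poly(A) tail. Look for an in-frame stop upstream of the first ATG, a terminal stop, and full-length alignment to any homologs. Beware of false 3′ ends primed at internal A-rich stretches.
7. Amplify from the two untranslated regions and sequence at least three clones fully, to exclude PCR errors and an assembly mixing paralogs or isoforms. Confirm differential expression by qPCR within the new coding sequence.

The usual difficulty is a truncated 5′ end. Walk again from the new sequence, or reverse transcribe reserved RNA with a gene-specific primer and a thermostable enzyme at about 55 °C. Cap-dependent RACE identifies the true start more reliably but generally needs more RNA.

If RACE stalls or you have several clones to extend, long-read sequencing of amplified cDNA is the better investment, with your fragments serving as search queries.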